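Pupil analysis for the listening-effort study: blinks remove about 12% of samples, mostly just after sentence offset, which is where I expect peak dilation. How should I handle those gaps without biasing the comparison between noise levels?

I'd interpolate the short gaps, leave long ones missing, and check that the result holds either way. Losing 12% is manageable, but bias can arise if blinking differs between noise levels.

1. Plot the proportion of missing samples over time for each noise level, to see whether the amount or timing differs.
2. Pad each blink by about 50 ms before and 150 ms after, and merge gaps less than 100 ms apart, to remove eyelid artefacts.
3. Interpolate linearly across gaps up to about 500 ms, then low-pass filter at 4 to 10 Hz and subtract a 1 s presentence baseline.
4. Drop trials missing more than about 30% of the baseline or analysis window, and report exclusions by condition.
5. Use mean dilation in a fixed window, say 0.5 s before to 1.5 s after offset, because interpolation clips peaks. Fit a trial-level mixed model, or a GAMM allowing for autocorrelation if you want the time course without interpolating.
6. Paste each condition's real gaps into clean trials and rerun the pipeline to estimate the bias directly.

Blinks also cause a small pupil response lasting a few seconds, so if rates differ, add blink count as a sensitivity check. If you're still collecting, delay the response prompt until 3 s after offset and invite people to blink after answering.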